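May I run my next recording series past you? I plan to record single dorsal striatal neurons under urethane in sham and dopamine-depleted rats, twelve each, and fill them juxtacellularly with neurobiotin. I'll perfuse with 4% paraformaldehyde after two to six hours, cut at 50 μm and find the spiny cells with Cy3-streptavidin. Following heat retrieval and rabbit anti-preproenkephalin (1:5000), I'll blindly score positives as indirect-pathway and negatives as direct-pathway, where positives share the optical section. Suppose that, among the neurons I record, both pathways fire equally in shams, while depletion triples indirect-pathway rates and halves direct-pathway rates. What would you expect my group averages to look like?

The thing I'd think through is calling a cell direct-pathway because it lacks staining. Missed indirect-pathway cells would bring their high rates into that group. With equal numbers in the two pathways, you'd need to miss about a quarter of the indirect cells to erase the halving.

Is that likely? Preproenkephalin is a selective somatic marker for indirect-pathway spiny neurons, you're using heat retrieval, and positive neighbours in the same optical section show that the antibody worked at that depth. Dopamine depletion also raises enkephalin expression, making those cells easier to identify in the very group where mistakes would matter. Few direct-pathway cells express it appreciably, and swaps in shams wouldn't alter the means anyway. An occasional error could soften the contrast, but I wouldn't expect enough to change the pattern.

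So I'd expect similar averages for positive and negative cells in shams. After depletion, positives should fire at roughly three times their sham rate and negatives at roughly half theirs, giving a separation approaching sixfold.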